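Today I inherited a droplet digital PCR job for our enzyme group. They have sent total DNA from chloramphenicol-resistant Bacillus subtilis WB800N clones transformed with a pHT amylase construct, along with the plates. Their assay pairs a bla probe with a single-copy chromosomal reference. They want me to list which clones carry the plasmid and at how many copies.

My probe will count the host too. WB800N has an integrated pBR322 derivative carrying bla, the ColE1 origin, partial tetA and neo-interrupted cat, so I expect roughly one bla per chromosome before transformation. Subtracting that baseline cannot establish location, because vector recombining there can add copies and resistance without free plasmid.

I will use a vector-insert junction assay for counting. Unless they move to KO7, I also need lysozyme-treated minipreps, run uncut and digested beside the original construct. I will list only clones showing free plasmid and its complete digest, both absent from untransformed WB800N.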